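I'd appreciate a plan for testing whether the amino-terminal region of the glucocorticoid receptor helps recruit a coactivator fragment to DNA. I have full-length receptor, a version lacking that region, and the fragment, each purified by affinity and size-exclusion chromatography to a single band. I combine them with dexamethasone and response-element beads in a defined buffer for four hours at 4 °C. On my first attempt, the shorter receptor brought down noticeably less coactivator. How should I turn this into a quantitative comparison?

Match the molar amounts of the two receptors on the DNA beads first, because less bound receptor will recruit less coactivator whatever the deleted region does.

A weak truncation after four hours would raise another concern if you were working in mammalian lysate. There, a shortened protein can be selectively degraded despite cold and a standard cocktail, and I would add the proteasome inhibitor MG-132 at 20 µg/mL to every sample. Your proteins are purified and your buffer is defined, so there is no source of proteasomes. You also add the coactivator yourself, so neither receptor can alter its expression. Go ahead with an ordinary pull-down, without MG-132.

1. Titrate each receptor against a fixed quantity of beads, and choose concentrations that give similar recovery. Detect both through an epitope they share.
2. Use the same response element throughout, since site configuration can affect recruitment. Keep ligand, salt, and volume constant as well.
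3. Add equal amounts of coactivator from one stock. Include DNA beads with coactivator but no receptor to measure background.
4. Incubate for your usual four hours, then wash every tube three times in binding buffer with the same timing.
5. Elute and quantify receptor and coactivator, using a dilution series to confirm that the signals are in the linear range.
6. Subtract background from the bound coactivator, divide by recovered receptor, and express the truncation's value relative to the full-length value.
7. Repeat on separate days and at several coactivator concentrations, ideally with independent protein preparations. A single saturating concentration can hide a difference.

If the shorter receptor consistently recruits less at matched loading, accept the straightforward reading that its missing region contributes to recruitment on this element.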